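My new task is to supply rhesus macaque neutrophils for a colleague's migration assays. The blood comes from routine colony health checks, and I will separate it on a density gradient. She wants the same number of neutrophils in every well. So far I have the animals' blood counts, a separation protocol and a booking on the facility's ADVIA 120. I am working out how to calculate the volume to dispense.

Most people would simply read the suspension's neutrophil count off the analyser. That would make me overload the wells. Separation prompts neutrophils to discharge myeloperoxidase, so the peroxidase channel assigns some to the monocyte gate and leaves the neutrophil figure low.

I will take total leukocytes from the unaffected nuclear (baso) channel and count the neutrophil fraction on a stained cytospin. My volume is then neutrophils wanted ÷ (total concentration × that fraction). I have no error rate for macaques, so I will set my first slides beside the printouts to see how far they differ.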